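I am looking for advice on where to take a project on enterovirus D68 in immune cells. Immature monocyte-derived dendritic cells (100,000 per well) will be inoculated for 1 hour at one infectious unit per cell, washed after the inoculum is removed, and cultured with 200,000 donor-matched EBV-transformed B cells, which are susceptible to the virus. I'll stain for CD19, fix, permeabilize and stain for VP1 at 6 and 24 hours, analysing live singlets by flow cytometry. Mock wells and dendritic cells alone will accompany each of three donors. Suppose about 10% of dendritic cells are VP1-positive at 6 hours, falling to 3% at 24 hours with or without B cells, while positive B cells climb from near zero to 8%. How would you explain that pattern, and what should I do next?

The timing is your best clue. VP1 in dendritic cells at 6 hours fits a first round of enterovirus replication, and its later appearance in B cells fits a second round. Because the dendritic cell signal falls equally without B cells, the decline probably reflects infected cells dying and leaving the live gate, or clearing antigen, with little reinfection.

The main alternative is that leftover inoculum infects the B cells directly. If washing leaves roughly 0.1–1% of the input, that is 100–1,000 infectious units, against at least 16,000 or so positive B cells. Carryover would therefore need substantial amplification within a day. That is possible in a susceptible line, but roughly 10,000 infected dendritic cells releasing even a few units each would be a much larger source. Input virus retained on dendritic cells could also contribute, so transfer alone does not prove that they made the virus.

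B cells could also appear positive through attached dendritic cells or debris. Your singlet and CD19 gates should remove most of this, and conjugates should already have been evident at 6 hours, when dendritic cell staining was highest. I would consider it minor.

The likeliest explanation is that dendritic cells undergo a short-lived infection and pass virus to the B cells, where it replicates and may spread further. Next, titrate supernatants from dendritic cells alone immediately after washing and at 6, 10 and 24 hours, and put the final wash onto B cells to measure carryover. A replication inhibitor such as rupintrivir in dendritic cells alone would distinguish new VP1 from input. Then compare direct coculture with transwells and transferred supernatant to see whether contact matters. Finally, repeat with primary B cells, since EBV-transformed cells may be considerably more permissive.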